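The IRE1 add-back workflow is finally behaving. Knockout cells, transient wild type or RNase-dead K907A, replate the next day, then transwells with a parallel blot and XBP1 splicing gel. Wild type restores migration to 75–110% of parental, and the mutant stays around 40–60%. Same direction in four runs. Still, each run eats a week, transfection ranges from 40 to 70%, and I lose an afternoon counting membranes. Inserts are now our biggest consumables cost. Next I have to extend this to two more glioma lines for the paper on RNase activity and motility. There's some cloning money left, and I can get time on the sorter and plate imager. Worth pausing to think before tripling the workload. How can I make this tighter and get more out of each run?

Spend the cloning money on stable add-backs, which remove the weekly transfection and probably much of your scatter. Put guide-resistant wild type, K907A and kinase-dead K599A, which blocks RNase activation, into a modest-expression lentiviral IRES-GFP vector, alongside an empty control. Transduce each knockout line at an MOI around 0.3 and sort matched, low-GFP pools, since excess IRE1 self-activates. Validate IRE1 levels and XBP1 splicing with and without thapsigargin, bank, and recheck per thaw.

K907A alone can't establish RNase dependence, since it might also disturb partner binding. Before expanding, test K599A and wild type plus the RNase inhibitor MKC8866. Rescue by either, with splicing and RIDD verifiably blocked, argues that cleavage is dispensable. If neither rescues, your claim is stronger.

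Move routine motility onto the imager using 96-well scratch assays, six wells per condition, over 12 to 24 hours in low serum, with parallel proliferation counts. Track single cells if a line won't form monolayers.

Pilot this in your current line, since scratches can miss chemotaxis defects. Reserve transwells for three confirmatory runs per line, counting DAPI-stained nuclei automatically.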